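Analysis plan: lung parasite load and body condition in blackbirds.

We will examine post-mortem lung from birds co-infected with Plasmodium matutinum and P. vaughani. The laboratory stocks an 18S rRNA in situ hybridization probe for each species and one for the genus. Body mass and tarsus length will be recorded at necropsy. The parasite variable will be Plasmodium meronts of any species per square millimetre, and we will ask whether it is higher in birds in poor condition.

Choice of probe. Every lung will be measured with the genus probe alone. In co-infected blackbird tissue, the two species probes can jointly label fewer meronts than the genus probe despite passing specificity controls, for reasons that remain unresolved. This matters when meronts are apportioned between species. That aim would call for comparison with adjacent genus sections, with bounds on the shares as a first, unproven response to any deficit. Our variable pools all Plasmodium meronts, so there are no species counts to reconcile.

Measurement. Each hybridization run will include positive and negative control tissue. An observer unaware of body condition will choose fields by a fixed sampling rule, count labelled meronts and record the tissue area examined. Density will be the count divided by that area.

Analysis. Body condition will be expressed as mass adjusted for tarsus length, with the bird as the unit of analysis. Conclusions will refer to Plasmodium as a whole. We will relate condition directly to genus-probe density and cut no sections for the species probes.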